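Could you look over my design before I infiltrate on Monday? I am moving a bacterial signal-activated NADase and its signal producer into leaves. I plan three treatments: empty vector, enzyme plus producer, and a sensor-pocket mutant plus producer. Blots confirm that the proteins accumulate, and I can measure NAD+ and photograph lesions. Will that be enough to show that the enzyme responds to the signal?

Add two treatments above all: the pocket mutant alone and the wild-type enzyme alone. A sensor domain may also keep its enzyme switched off. In Nicotiana benthamiana, pocket substitutions can make Bacillus cereus ThsA active enough to kill tissue with no producer. If yours behaves similarly, both of your enzyme treatments could die, and you might wrongly dismiss the signal. We do not know how widely this applies, so check in your own host.

Measure NAD+ at around 40 hours, verify similar protein abundance, and photograph on day five or six. If the lone mutant removes more NAD+ than lone wild type, it is autoactive even if the patch stays green. Describe it as merely unable to sense only when its resting activity is no higher and the producer makes no difference. Should NAD+ bottom out, reduce expression before deciding.

For your main claim, compare wild-type enzyme with active versus catalytically dead producer, diluted until the active producer has no effect by itself. Include a catalytically dead enzyme as your negative control for NADase activity.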